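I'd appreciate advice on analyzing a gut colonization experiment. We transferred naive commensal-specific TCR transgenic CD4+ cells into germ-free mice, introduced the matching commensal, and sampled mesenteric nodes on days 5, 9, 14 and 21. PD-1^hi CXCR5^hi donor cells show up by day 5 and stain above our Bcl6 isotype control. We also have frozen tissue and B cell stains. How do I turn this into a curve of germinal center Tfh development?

Start with your B cell stains and tissue. Count germinal center (GC) B cells and look for GL7+ IgD-negative patches on each day, using uncolonized mice as the baseline. Your day 5 cells may predate the GC response, and clearing an isotype threshold won't settle that, because priming alone induces some Bcl6.

Then place unchanging CXCR5-negative, intermediate and high gates on CD44^hi donor cells and take the mean Bcl6 intensity of each. Subtract the value for naive host cells from both the high and intermediate values, and divide the first difference by the second. Keep the raw intensities in the figure, as the intermediate level can drift.

I would predict a ratio close to 1 before GCs, followed by a steep climb as they mature. Add cells to your GC-Tfh curve only when GCs are present and Bcl6 is plainly above intermediate, and plot earlier ones separately. The curve should follow GC B cells.

My prediction is borrowed from influenza, and not every lab sees the same thing, so measure the timing and fold change in this cohort before planning another.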